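Dear student,

A patch of horse skin, shaved and scrubbed for an injection, can look perfectly healthy days later and still be ulcerated under the microscope. The saline sites get the same preparation, so they are injured too. A formulation that damages the surface may then look no worse than its control.

I remember this whenever a routine preliminary could produce the very response being sought, while a superficial check says all is well. That brings me to your project.

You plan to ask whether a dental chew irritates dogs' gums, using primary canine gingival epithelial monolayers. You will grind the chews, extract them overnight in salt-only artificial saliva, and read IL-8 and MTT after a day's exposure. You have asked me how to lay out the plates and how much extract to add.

Think of the saliva as your razor and scrub, IL-8 as the biopsy, and MTT as the reassuring glance at the skin. Inflamed blanks could lead you to acquit an irritating chew.

In primary oral epithelial monolayers, 5–20% salt-only saliva can increase IL-8 as much as fifteenfold or so with normal viability. The cause is unknown, and for your canine cultures it is only a suspicion. Responses differ with recipe and model, and layered oral tissues show no consistent increase.

Please give your first plate to blanks: medium alone, then saliva at 1, 2.5, 5, 10 and 20%. Decide beforehand how much departure from medium you will accept, and use the highest passing percentage throughout. If all fail, extract in medium. Before adding any chew, confirm that a known inflammatory stimulus still stands out in your chosen vehicle.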